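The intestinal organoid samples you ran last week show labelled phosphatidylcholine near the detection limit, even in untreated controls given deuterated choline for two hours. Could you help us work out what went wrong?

My best bet is too little labelling, since medium choline dilutes the tracer and two hours labels only a small fraction of phosphatidylcholine. Advanced DMEM/F12 contains about 60 µM choline. Try choline-free medium with 100 µM d9-choline, sampling at 2, 6 and 24 hours.

First, though, we should check unlabelled phosphatidylcholine in the existing data. If that's weak too, suspect too little material or Matrigel interference. Pool three or four domes and remove the gel with cold recovery solution. A weak internal standard would instead suggest extraction losses or ion suppression.

We should also confirm that our method matched your tracer, since d9-choline gives a fragment at m/z 193 rather than 184.

Please send us your tracer details and medium recipe, and include an overnight-labelled well next time as a positive control.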